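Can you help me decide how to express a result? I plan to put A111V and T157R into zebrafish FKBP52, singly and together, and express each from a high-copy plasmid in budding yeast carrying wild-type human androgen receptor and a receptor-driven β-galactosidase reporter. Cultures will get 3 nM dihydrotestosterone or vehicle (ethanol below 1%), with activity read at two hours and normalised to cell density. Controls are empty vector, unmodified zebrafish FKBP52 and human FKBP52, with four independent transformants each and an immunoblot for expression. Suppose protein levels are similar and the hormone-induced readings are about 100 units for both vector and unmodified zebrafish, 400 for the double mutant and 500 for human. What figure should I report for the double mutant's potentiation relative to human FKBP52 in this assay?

The key is that the receptor gives 100 units without any added FKBP52, so potentiation is the activity above that baseline. Your double mutant adds 300 units and human FKBP52 adds 400. Dividing the raw readings, 400 by 500, gives 80%, but that credits the mutant with activity the receptor already had. The same calculation would call the inactive zebrafish protein 20% active.

I did consider whether using yeast undermines the comparison, since its Hsp90 and cochaperones differ from those of vertebrate cells. That could change the size of the effect elsewhere, but your claim concerns this assay, where all the proteins share one host. Human FKBP52 potentiates clearly and unmodified zebrafish protein does not, so the system distinguishes the activity you care about. Similar protein levels also make an expression difference an unlikely explanation.

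I would report that the double mutant gives about 75% of the potentiation of human FKBP52, calculated as (400 − 100)/(500 − 100). Alongside that, give the underlying result, fourfold over vector compared with fivefold for human, and specify that it was measured in yeast with wild-type androgen receptor at 3 nM dihydrotestosterone after two hours.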